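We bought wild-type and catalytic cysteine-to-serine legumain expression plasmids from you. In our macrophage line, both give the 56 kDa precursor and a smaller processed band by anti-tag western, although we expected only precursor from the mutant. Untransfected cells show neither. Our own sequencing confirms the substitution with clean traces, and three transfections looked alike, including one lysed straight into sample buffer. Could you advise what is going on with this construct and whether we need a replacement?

You shouldn't need a replacement. The mutant cannot activate itself, but macrophages are rich in their own legumain and cathepsins, which most likely process it in lysosomes. Untransfected cells look blank because the antibody sees only the tag. Your sequencing confirms the mutation, and direct lysis argues against cleavage during extraction.

- To check, add 50 to 100 nM bafilomycin A1 for about six hours. Precursor should accumulate as processing falls.
- To identify the enzyme, compare a legumain inhibitor with E-64d, which blocks cysteine cathepsins but largely spares legumain.
- To confirm inactivity, assay tag pull-downs with a fluorogenic legumain substrate at pH 5.5, alongside wild-type and untransfected controls, provided the active form retains your tag.

If you need mainly precursor, try legumain knockout cells or collect the secreted proenzyme from the medium.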